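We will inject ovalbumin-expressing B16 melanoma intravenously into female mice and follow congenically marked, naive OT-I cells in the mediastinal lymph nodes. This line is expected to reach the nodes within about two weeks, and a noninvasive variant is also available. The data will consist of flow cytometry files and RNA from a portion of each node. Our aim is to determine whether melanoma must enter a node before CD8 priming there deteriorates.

The primary comparison will be IFNγ production after day 1 and day 7 transfers, in nodes without detectable tumor. Established lung nodules can activate CD8 cells yet yield few IFNγ producers before any invasion, whereas day 1 transfers can respond well. Comparing only early and late transfers would confound invasion with tumor age. Because laboratories disagree on this pattern, we will test for it in our mice.

1. We will give 4 × 10^5 cells of either line, then transfer 2 × 10^6 dye-labeled T cells on day 1, 7 or 14. Unchallenged recipients will provide the baseline. The noninvasive line is needed because the aggressive one can invade during the day 7 assay, although the lines may differ in other ways.

2. We will score CD69 at 24 hours in one set of mice.

3. In parallel mice, five days after transfer, we will score division and IFNγ. Cells will first spend five hours with secretion inhibitors and dendritic cells pulsed with 1 μg/mL cognate peptide. IL-4, IL-5, IL-9, IL-10 and IL-17 will be checked for alternative differentiation.

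4. We will classify nodes by Trp2 quantitative PCR relative to Gapdh, with a background threshold from unchallenged mice. Standards will contain 1, 10, 100 and 1,000 tumor cells in about 10^6 node cells. We expect to detect about ten cells and cannot exclude fewer. Three-day culture will confirm the classification.

5. We will report division and IFNγ separately for each mouse. Absent division will prompt an investigation of antigen supply. If day 1 also fails, we will validate the assay in immunized mice.

If day 7 matches day 1, we will conclude that no defect exists at that stage. If day 7 cells divide in clean nodes but make little IFNγ, we will conclude that priming fails without detectable invasion, leaving the mechanism open.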